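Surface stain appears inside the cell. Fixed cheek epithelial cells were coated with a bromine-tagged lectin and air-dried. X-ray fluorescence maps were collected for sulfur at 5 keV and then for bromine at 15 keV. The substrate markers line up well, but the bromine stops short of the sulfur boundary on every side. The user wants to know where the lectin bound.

Repeat on unexposed cells with the order reversed: record bromine at 15 keV first, and sulfur at 5 keV last, using the shortest dwell that gives a clear edge. Despite fixation and drying, cells can contract during the low-energy scan. Any later map then shows a smaller cell, making surface stain look internal. Marker alignment removes drift but leaves this change of shape uncorrected. Not every laboratory finds such contraction, so test for it on your setup by comparing cell dimensions in photographs taken before and after exposure.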